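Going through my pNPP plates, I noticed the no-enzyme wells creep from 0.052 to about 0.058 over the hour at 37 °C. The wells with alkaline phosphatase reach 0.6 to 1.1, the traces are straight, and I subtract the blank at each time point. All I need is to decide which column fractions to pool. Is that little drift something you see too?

Yes, that much drift is normal. pNPP hydrolyzes slowly on its own in alkaline buffer at 37 °C, and a rise of 0.006 in an hour is only about 1% of your weakest signal. Subtracting the blank at each time point already accounts for it, so it won't affect which fractions you choose.

Plot the slopes against fraction number and pool the adjacent fractions across the activity peak. Keeping those above roughly half the peak activity gives a tighter pool, while going down to 10 to 20% favors yield. If purity matters most, use activity relative to A280, or a quick gel, to decide on the shoulders.

Save a small aliquot of each fraction before combining them, and go ahead and pool.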